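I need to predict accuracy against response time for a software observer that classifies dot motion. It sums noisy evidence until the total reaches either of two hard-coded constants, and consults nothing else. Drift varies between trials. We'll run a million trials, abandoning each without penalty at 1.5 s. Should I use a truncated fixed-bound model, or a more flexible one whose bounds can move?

The usual concern would be too few slow trials, but a million runs should supply plenty. The time limit is more interesting, because deciders who anticipate one may lower their standards to meet it. That is probably why people can show rare omissions and accuracy fading to chance at an unpenalized deadline, although findings are mixed and I'd have to check any human dataset for it.

For that to happen, elapsed time has to reach the decision rule. This observer compares a sum with two constants, so the cutoff can only remove unfinished trials.

The truncated fixed-bound model is right. I'll enter the programmed bounds and drift variability, cut the predictions at 1.5 s, and count the remainder as omissions.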